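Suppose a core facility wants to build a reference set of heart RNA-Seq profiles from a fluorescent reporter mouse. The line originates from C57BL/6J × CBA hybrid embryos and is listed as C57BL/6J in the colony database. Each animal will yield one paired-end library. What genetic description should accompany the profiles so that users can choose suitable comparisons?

Reads come from inherited chromosomes, whatever the database says. C57BL/6J lacks Nnt exon 9, yet whole cohorts of K18-hACE2 mice given that label can express it. This reporter also has mixed founders, so it warrants the same cheap check.

Both Nnt alleles supply exon 2, but only the intact one supplies exon 9. Therefore take both exons from a full-length transcript and count, for each animal, the pairs in which either mate has an exact 31-base match. Clear counts for both indicate an intact allele, while abundant exon 2 alone indicates homozygous deletion.

Shallow sampling can also give a zero. Let N be the animal's exon 2 count and r the exon 9 to exon 2 ratio in similarly prepared carriers. Allowing for just one intact copy gives an expected count of N × r / 2, which should be comfortably above five.

Annotate zeros that meet this threshold as homozygous deleted. For all other animals, run a DNA PCR distinguishing both alleles, with deleted and intact controls, and publish that genotype with the profile.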